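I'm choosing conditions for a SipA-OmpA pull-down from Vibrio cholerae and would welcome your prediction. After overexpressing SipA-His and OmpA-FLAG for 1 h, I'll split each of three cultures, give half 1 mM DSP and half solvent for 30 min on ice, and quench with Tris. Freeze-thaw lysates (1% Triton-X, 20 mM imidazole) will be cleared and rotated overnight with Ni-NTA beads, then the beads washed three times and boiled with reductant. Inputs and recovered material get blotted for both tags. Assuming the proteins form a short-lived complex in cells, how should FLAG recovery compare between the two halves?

DSP crosses membranes and joins primary amines that lie within about 12 Å of each other, so it can covalently trap partners that touch only briefly. Tris stops the reaction before lysis. The link then survives detergent and washing until the reductant cleaves its central disulfide. Without that link, a short-lived complex comes apart once diluted into lysate, and the washes remove most of what remains after the overnight incubation.

You should therefore recover clearly more OmpA-FLAG from the DSP half, with a faint or absent band from the solvent half. It will run at its normal monomer size after reduction, and SipA-His should be recovered from both. The size of the gain depends on having suitably placed lysines, and probably only a small fraction of the input OmpA will be captured.

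An overexpressed membrane protein could stick to the resin by itself, but to hide the difference that binding would have to rival the crosslinked signal. FLAG has little affinity for nickel, and 20 mM imidazole, Triton and three washes all work against weak adsorption. Both halves also come from the same culture and meet the same beads, so direct sticking should add a similar background to each and leave the ranking unchanged.

Use the DSP condition, keep reductant out of the buffers until the final boil, and compare FLAG relative to recovered His and to input within each of the three pairs.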